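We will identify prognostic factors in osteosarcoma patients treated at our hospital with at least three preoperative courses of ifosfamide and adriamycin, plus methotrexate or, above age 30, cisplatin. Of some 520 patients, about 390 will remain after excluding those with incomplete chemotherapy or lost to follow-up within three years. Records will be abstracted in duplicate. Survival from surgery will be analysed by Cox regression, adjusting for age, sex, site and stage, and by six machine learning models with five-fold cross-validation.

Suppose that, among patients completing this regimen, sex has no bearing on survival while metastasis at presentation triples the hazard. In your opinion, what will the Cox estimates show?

A Cox coefficient responds to which patients die at each event time, compared with those still at risk. A factor with no effect should give a hazard ratio near one unless selection or confounding links it to death.

Excluding about a quarter of the patients could change the mix of ages, sexes and sites. That alone would not bias the ratios, because the model conditions on those variables, and the supposed effects already refer to patients who complete treatment. To create a sex effect, exclusion would have to depend on outcome differently in men and women, and substantially so. Nothing described suggests this.

Removing patients lost within three years is slightly different, since it discards known survival time while retaining early deaths. This inflates absolute mortality and can shift the metastasis ratio somewhat, but the losses are only part of the excluded quarter and affect both groups. They are unlikely to conceal a threefold effect. Censoring these patients at last contact would be a useful check.

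The metastasis signal could also be hidden if it were entered beside a stage variable that already encodes it. The listed model contains only stage, so the effect should appear as the contrast between metastatic and localized disease, and no second term is needed.

As a rough estimate, 390 patients might yield 130 to 160 deaths, with perhaps 15% of patients presenting with metastases. The standard errors of the log hazard ratios would then be about 0.17 for sex and 0.2 for metastasis. The Cox estimates should therefore recover the supposed pattern. Sex should have a hazard ratio near 1, with a 95% interval of roughly 0.7 to 1.4, and metastasis should have a clearly significant ratio near 3, with an interval of roughly 2 to 4.5.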